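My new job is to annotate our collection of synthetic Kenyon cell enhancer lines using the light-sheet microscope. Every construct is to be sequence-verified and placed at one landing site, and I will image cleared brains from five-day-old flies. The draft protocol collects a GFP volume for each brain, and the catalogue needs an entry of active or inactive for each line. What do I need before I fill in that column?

With only one channel, I cannot see Kenyon cells in a dark brain. GFP-negative lines of this kind can also lack Dachshund, even while sister lines work. I'll co-stain for it alongside a positive line and the landing-site stock, restaining if other neurons fail to label. Where only the Kenyon region lacks both, I can safely write "GFP and Dachshund undetectable." Writing "cells lost" would overreach, since weak marker expression could look the same. Those entries will read inconclusive while I try an outcross, and I'll reserve inactive for dark lines with normal, marked cells.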